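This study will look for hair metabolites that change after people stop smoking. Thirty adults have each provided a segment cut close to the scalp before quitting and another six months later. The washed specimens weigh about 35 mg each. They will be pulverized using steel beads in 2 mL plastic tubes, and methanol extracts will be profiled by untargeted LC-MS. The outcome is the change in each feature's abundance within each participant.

**Main requirement.** No extraction solvent will be added to a specimen's milling tube. Doing so would conserve material, but bead impacts abrade plastic, including high-grade plastic, and methanol then extracts contaminants that can suppress analyte signals. Blank filtering cannot reverse suppression. We will therefore transfer the powder dry and correct for incomplete recovery by weight.

**Milling and transfer.** Tubes will receive three methanol rinses, and beads three water washes followed by three isopropanol washes. Both will be dried completely. Hair will be held under vacuum to constant mass, approximately five hours, then cut short and milled dry with three beads for about 30 seconds. The final duration will be the shortest at which blank-filtered feature counts plateau in spare hair. Loose powder will be tipped into a clean, tared microcentrifuge tube and weighed. Beads and adhering material will stay behind, with no scraping or rinsing.

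**Extraction.** The weighed powder will be sonicated in 1 mL of methanol for one hour in an ice bath and centrifuged until clear. An identical volume of each supernatant will be vacuum-evaporated in a clean tube at room temperature, reconstituted in 100 µL of 1:1 acetonitrile and water, and moved to a glass insert. Injection volume will be chosen with pooled extract to maximize feature count with little peak saturation.

**Controls.** Process blanks will undergo the whole procedure, including milling and simulated transfer. Because the transfer rests on sparse evidence, additional blanks will be extracted inside milled tubes, and the two types will be compared on feature count and total signal. Specimens will also be screened for polymer series, as empty tubes may not reproduce the wear or debris of loaded ones.

**Calculation.** Features below three times their process blank intensity will be excluded. Paired comparisons will use abundance calculated as follows, with starting hair mass playing no part.

Abundance = feature intensity ÷ transferred powder mass in mg.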